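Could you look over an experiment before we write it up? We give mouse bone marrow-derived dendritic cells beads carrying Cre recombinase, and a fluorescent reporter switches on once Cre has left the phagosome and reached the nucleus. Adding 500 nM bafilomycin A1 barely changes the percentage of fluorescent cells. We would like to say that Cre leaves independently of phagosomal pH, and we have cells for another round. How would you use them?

I would use them to find out whether you removed the acidity. Your dose can leave a modest pH drop that still lets cargo out, so for now you can claim at most that strong acidification is unnecessary. This varies among laboratories and needs checking in your cultures.

1. Follow matched, ovalbumin-coated pHrodo beads throughout the chase, including untreated cells. Exclude surface beads by antibody staining on ice and promptly analyse live, cold samples.
2. Divide the rise from starting fluorescence under bafilomycin by the rise under vehicle. This estimates the remaining response. For pH itself, calibrate using ionophores and known buffers.
3. Compare escape under vehicle, bafilomycin and ammonium chloride together. Keep the base present at the lowest dose that flattens fluorescence, and confirm that reporter expression still works.
4. Establish sensitivity by diluting Cre at fixed total protein and scoring cells with one bead.

Claim independence, within that sensitivity, only if escape persists under both agents with verified neutralisation. A block by the base alone leaves a role for mild acidity open, without proving it, because ammonium chloride also swells compartments and disturbs trafficking.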